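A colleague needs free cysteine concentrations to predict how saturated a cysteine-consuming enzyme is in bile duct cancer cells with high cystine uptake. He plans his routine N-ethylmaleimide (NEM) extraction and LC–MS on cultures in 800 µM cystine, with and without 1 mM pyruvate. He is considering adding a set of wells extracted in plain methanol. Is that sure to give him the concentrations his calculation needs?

No. He does need those wells, because pyruvate binds cysteine in these cells as an adduct that NEM extraction depletes. Cys–NEM gives chemically available cysteine, so using it alone may overstate saturation. But plain methanol cannot quantify cysteine, and cysteine's irreversible triose phosphate conjugates give no concentration. He should measure the adduct and triose phosphates in the plain extract, then estimate the bound share by running a known amount of cysteine, pre-reacted with excess pyruvate, through both solvents. If that share is substantial and differs between conditions, he should report the adduct separately and call his saturation figures provisional.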